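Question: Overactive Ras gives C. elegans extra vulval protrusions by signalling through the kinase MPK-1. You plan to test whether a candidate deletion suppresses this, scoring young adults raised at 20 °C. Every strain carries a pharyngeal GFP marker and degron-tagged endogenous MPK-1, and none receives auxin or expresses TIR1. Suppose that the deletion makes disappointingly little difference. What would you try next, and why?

Model answer: The signal being studied passes through a modified protein. Such modifications can lower abundance, and genotypes differ in how much loss they can bear, so a shared allele need not have a shared effect.

Reduced MPK-1 might support normal vulval development yet blunt excess Ras signalling. Little phenotype would remain to be suppressed, and a useful candidate could be rejected.

This needs testing for MPK-1, but an uninduced degron can lower a protein about tenfold without TIR1, strongly suppressing a mutant while wild type seems almost normal. I would therefore blot stage-matched tagged and untagged worms with an antibody recognising MPK-1 itself. I would also score wild type, both single mutants and the double, with and without the tag. Fewer protrusions in the tagged Ras mutant than in the untagged one would identify the tag as a suppressor. Rescue in the untagged double would justify crediting the deletion.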